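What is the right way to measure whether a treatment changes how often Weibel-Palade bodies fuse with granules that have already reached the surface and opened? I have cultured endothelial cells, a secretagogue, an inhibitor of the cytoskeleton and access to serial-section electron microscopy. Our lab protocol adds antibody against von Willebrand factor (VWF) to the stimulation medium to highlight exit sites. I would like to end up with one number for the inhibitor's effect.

The usual approach compares inhibitor with vehicle, keeps the antibody in both, and assumes that its influence cancels. That fails because the antibody traps VWF and can interact with anything else that slows release. With phorbol ester, expect about one event in ten to be cumulative. Antibody alone adds little, and actin disruption alone adds nothing, despite leaving granules open for minutes. Together they can bring it to around half.

1. Cross inhibitor and vehicle with the presence and absence of antibody during stimulation. This matters more than anything else.
2. Find fused granules in every arm by labelling external VWF after fixation, using antibody and 10 nm gold without permeabilisation.
3. Use serial sections to obtain the fraction of fused granules in clear membrane contact with another granule. Your number is inhibitor minus vehicle in the antibody-free arms. Also report the interaction, which is the corresponding difference with antibody minus that number.
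4. Record clathrin-coated buds attached to each fused granule in at least one section, leaving out uncoated tubules. Roughly a quarter of control granules should have them, and most do where cumulative fusion is marked. This can indicate delayed scission.
5. Block retrieval with 25 µM Dynasore 15 minutes beforehand and, in other cultures, by depleting AP-2. Verify that transferrin uptake stops. Expect both to increase cumulative fusion, and use fractions because depletion also increases granule number.
6. Check the sequence of events by imaging fluorescent VWF live, without antibody. This undercounts because empty granules are invisible.

An antibody-dependent increase points to obstructed release, probably through retained cargo stalling clathrin-mediated retrieval. An increase that survives without antibody is not this artefact, though your inhibitor could impair release or retrieval itself.

These proportions rest on limited evidence, and contact only approximates fusion. Check your own baseline, especially if your stimulus recruits no actomyosin ring.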